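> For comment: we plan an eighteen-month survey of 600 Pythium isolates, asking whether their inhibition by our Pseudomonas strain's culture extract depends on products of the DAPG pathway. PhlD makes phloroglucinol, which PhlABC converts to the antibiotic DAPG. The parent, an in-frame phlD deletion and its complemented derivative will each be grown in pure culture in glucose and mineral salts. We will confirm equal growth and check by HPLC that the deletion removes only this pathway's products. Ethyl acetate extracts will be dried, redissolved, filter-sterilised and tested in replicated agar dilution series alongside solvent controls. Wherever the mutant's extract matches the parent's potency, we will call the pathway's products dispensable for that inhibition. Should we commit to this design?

Your inference needs the two extracts to differ only in the pathway's products, so I looked at what else deleting phlD could change. Poorer growth is covered by your growth check, while effects on neighbouring genes and stray mutations are covered by the in-frame design and complementation. Sterile extracts also remove any difference in how living bacteria respond to each Pythium isolate.

The deletion removes phloroglucinol and the intermediates along with DAPG. That would undermine a claim about DAPG alone, but yours concerns the products together. A subtler issue comes from background knowledge of Pseudomonas: in some strains phloroglucinol is a signal controlling production of pyoluteorin, another antibiotic active against Pythium. The mutant could thus differ in two antibiotics, and complementation would restore both without revealing the problem. Your HPLC comparison addresses exactly this, since pyoluteorin is extractable and readily detected. The same traces would show whether another metabolite had risen to replace the lost activity. Because each strain grows alone, no neighbouring producer can supply phloroglucinol for the mutant's remaining PhlABC to turn into DAPG.

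Could equal potency be misleading for another reason? At one high dose, a second inhibitor could stop growth completely and hide a contribution from DAPG. A dilution series takes the comparison through partial inhibition, where a meaningful contribution should appear. If another compound dominates throughout that range, the pathway's products really are dispensable for that extract's activity. This would not show that the isolate is insensitive to DAPG, or that the pathway is unimportant on roots, but you propose neither claim.

Finally, the parent might make little DAPG in this medium, leaving a trivial comparison. However, you cannot confirm that the deletion removes the products without first seeing them in the parent, so that failure would also show up in your planned check. Solvent effects have their own controls.

Yes, commit to the design. Provided the growth and HPLC checks come out as intended, I am fairly confident it will answer the question you have posed.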